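A microbiologist would assume that inhibiting a sulfide-making enzyme means less hydrogen sulfide. Yet I read that aminooxyacetate can make cultures release more, probably because it also stops related enzymes that consume sulfide while other producers carry on.

Similarly, the calcium chelator BAPTA-AM is used to ask whether clearing damaged mitochondria specifically needs calcium. At the customary dose it stalls the cell's general disposal system too, exaggerating that need. In each case, one measurement pools two actions.

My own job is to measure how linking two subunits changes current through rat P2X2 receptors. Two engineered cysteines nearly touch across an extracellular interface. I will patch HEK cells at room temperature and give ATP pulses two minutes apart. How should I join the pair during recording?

My oxidant could have two actions as well, with linking as the intended one and damage to individual thiols as the counterpart of stalled disposal. In mouse ENaC, peroxide can cause strong, DTT-resistant inhibition through a single engineered cysteine, which wild-type normalization then adds to the link's effect. Whether P2X2 does this, and in which direction, needs testing.

I will therefore record wild type, both single mutants and the double. Some cells get 1 µM copper sulfate for 40 seconds, and others 0.045% peroxide for three minutes, followed by washing and 10 mM DTT. Copper can spare the ENaC controls, but it can modulate P2X2, so wild type goes first. My estimate will come from the reagent with the quieter controls.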